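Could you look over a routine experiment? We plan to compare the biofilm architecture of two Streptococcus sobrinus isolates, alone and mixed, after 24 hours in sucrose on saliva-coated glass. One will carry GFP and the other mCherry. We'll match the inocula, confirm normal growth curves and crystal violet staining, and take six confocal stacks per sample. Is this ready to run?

Each isolate will be seen with only one label. Whenever a subject and its tag always travel together, anything the tag does gets credited to the subject. If your red isolate forms clumps, you'll call it a natural aggregator, although its parent might grow flat. Your bulk checks wouldn't expose the error, since the same amount of material can be arranged in many ways.

In S. mutans, an mCherry construct can make one clinical isolate aggregate while leaving another's architecture unchanged. The evidence is thin and the cause unknown, so for S. sobrinus this is a suspicion to settle by imaging.

Build both isolates in both colors. Grow the four strains separately beside their unlabeled parents in at least three independent experiments, using a common counterstain in a separate channel. Compare coverage, aggregate size and thickness, and reject any strain that consistently differs from its parent by more than replicates vary. Choose your pair from those that remain. If all four pass, run both color assignments and check that the arrangement follows the isolate.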